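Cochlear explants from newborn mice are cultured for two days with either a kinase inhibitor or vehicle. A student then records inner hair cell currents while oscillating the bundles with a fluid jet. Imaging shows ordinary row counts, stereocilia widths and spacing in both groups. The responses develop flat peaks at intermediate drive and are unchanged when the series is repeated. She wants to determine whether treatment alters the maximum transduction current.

**Question 1. When can an oscillating jet give a misleadingly low maximum?**

It can do so when a bundle has surplus, thickened or crowded rows. Mild flow may leave part of the bundle understimulated, and forceful flow can break it up before every channel is recruited. In that case, one places an excitatory step between two equal, safe bursts and uses the ratio of the second response to the first to look for missing current.

**Question 2. Does that concern apply to these explants?**

It does not. Treated bundles are built like the vehicle controls, so there is no malformation to hinder their movement. Their flat, repeatable responses also show that they saturate without harm. The student can rely on the sinusoidal recordings she already has.

**Question 3. How should she obtain her answer?**

She should average the peak-to-peak current over several saturated cycles in each cell. She should then compare treatment with vehicle at matched holding potential and cochlear location, accounting for cells that share an explant. A reliable difference can be read as a change in maximum current.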